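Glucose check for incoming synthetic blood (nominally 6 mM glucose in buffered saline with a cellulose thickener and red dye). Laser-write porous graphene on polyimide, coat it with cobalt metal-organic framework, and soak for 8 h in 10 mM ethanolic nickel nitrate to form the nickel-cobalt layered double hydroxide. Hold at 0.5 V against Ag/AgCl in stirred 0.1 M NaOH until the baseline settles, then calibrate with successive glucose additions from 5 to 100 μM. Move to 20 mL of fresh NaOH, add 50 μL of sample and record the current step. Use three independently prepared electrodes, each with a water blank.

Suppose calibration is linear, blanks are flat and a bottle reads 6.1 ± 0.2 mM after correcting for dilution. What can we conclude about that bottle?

Adding 50 μL to 20 mL dilutes the sample about 400-fold, so the electrode sees roughly 15 μM glucose, comfortably inside the calibration range. Water blanks contain none of the other ingredients, so it is worth asking whether the salt, thickener or dye could have shifted the current.

At this dilution, physiological saline contributes roughly 0.4 mM chloride, and the buffer contributes far too little to change 0.1 M hydroxide. The thickener falls to perhaps tens of milligrams per litre. Its bulky chains diffuse and oxidise much more slowly than free glucose, and one brief exposure gives little opportunity for fouling. The dye might be oxidisable, but at ordinary colouring levels it would be present at roughly a few micromolar or less. For either to disguise a bad bottle, its effect would have to be both large and just the right size to bring the reading back to the nominal value. That is an unlikely coincidence, and nothing in the results points to it.

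Agreement among three separately prepared electrodes shows that the reading does not depend on one particular coating, and the flat blanks rule out a step caused by the addition itself. The 0.1 mM difference from the label is smaller than the measurement uncertainty.

The bottle contains about 6.1 mM glucose, consistent with its nominal 6 mM, and it passes the check.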